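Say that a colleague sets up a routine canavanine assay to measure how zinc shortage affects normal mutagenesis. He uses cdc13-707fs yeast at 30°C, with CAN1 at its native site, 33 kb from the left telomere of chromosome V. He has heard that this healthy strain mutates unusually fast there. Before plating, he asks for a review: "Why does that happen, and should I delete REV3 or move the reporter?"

The cause is known well enough to choose. Faulty capping exposes single-stranded DNA out to about 70 kb despite normal growth, and polymerase ζ (Rev3) generates extra mutations there. His present site runs roughly sevenfold high. Deleting REV3 should remove that excess, but would also remove a pathway contributing to the normal mutagenesis he wants to study. He should therefore keep REV3 and move CAN1, trying just beyond 90 kb first. Once its rate matches wild type at that position at 30°C, he should start the zinc experiment.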